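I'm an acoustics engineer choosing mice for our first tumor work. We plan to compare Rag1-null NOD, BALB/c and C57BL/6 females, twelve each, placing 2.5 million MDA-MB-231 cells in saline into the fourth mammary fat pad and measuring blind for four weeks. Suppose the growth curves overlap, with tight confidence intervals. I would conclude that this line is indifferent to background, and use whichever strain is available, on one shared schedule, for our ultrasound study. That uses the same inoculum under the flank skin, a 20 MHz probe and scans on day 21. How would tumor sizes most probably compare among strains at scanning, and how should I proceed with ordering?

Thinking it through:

With twelve mice per strain, blind measurement and tight intervals, I would believe the fat pad result. Four weeks also covers your scan day. Black skin pigment would matter for optical methods, but should matter little for ordinary 20 MHz ultrasound after hair removal. That leaves the change of injection site.

Carrying the result over assumes that the strains are equally accepting hosts, and they are not. Losing Rag1 removes mature T and B cells but leaves macrophages and natural killer cells. NOD mice have weaker natural killer activity and lack complement C5. Their version of the macrophage receptor SIRP alpha also binds human CD47 strongly, which discourages macrophages from eating human cells. The C57BL/6 version binds poorly, and BALB/c falls between them.

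Why might the curves overlap anyway? The mammary fat pad is a supportive, well vascularized site for this breast line, and 2.5 million cells may establish there comfortably despite some immune killing. Under the flank skin, in saline with no supporting matrix, the same cells have a harder start. Differences in early clearance could then decide how many survive and how long growth lags. Day 21 is early enough for that lag to show up as smaller or missing tumors, which would change your imaging targets.

So I would expect the largest and most consistent flank tumors in NOD, intermediate ones in BALB/c, and the smallest, with more failures, in C57BL/6. I am moderately confident that NOD would exceed C57BL/6, and less sure of the size of the gap or where BALB/c lands.

Limit your conclusion to the fat pad, and order Rag1-null NOD females for the whole ultrasound study. Before placing the full order, inject a few in the flank exactly as planned and confirm that day 21 gives the sizes your probe needs.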